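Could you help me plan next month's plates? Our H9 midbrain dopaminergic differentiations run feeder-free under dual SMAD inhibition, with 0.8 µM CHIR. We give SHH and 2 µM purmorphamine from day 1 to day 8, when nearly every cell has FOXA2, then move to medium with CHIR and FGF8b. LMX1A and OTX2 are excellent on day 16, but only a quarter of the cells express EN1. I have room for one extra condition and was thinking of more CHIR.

Spend that condition on continuing 2 µM purmorphamine to day 16. Abundant FOXA2 does not show that Hedgehog stimulation has finished its work. Longer exposure can bring many more cells into EN1 expression without moving your FOXA2, LMX1A or OTX2 percentages. Run it beside your day 8 withdrawal, changing nothing else, in at least three differentiations, because support for the effect is still slim. Score EN1/LMX1A double-positive cells over all nuclei on day 16, and adopt the consistent winner provided FOXA2 and OTX2 hold. Revisit CHIR afterwards.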